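In a cool slice of spinal cord half a millimetre thick, the drug ZD7288 can take ninety minutes to block its target current, probably partly because it reaches deep cells slowly. After a conventional twenty minutes, neurons that need the current can seem independent of it.

Toads offered sprayed and unsprayed sand may show no preference in an hour, when some have not even moved. A full day can reveal strong avoidance. Both short tests mistake a delayed response for none.

**Exercise**

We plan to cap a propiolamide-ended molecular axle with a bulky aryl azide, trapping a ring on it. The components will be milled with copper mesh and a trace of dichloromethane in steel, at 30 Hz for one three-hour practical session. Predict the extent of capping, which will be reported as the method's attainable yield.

**Solution**

The timetable fixes the endpoint regardless of the system's pace, so a slow change will be undercounted. The bulky cap matches the deep neuron or lingering toad, and the session matches the brief test. Capping will probably be low, and the report too pessimistic.

Time is only part of the correction. As a separate chemical fact, even metallic copper can work better with sodium ascorbate. Sparse evidence suggests roughly a threefold gain at three hours, with a further doubling or more by eight. To see whether this axle benefits, include one equivalent, use eight times the alkyne's mass of mesh, and compare with an ascorbate-free jar at three, six and eight hours before quoting a yield.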